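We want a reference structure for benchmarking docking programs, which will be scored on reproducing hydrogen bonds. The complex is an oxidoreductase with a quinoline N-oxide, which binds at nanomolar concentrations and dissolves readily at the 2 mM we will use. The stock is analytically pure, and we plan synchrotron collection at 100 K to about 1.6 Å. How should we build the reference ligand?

Most people would first worry about a half-empty site, but a soluble ligand so far above its dissociation constant makes that unlikely.

I would look instead at the fact that a sensitive molecule passes through forcing conditions after its last identity check. Such conditions can alter parts that nobody meant to touch, so purity going in guarantees little coming out. Chemists who link pure amino esters by heating them with base can get a mixture of stereoisomers, all of the same mass, probably because the base also plucks protons from the stereocentres.

Your forcing condition is the X-ray dose, and the vulnerable part is the N–O bond. If it rearranges, your benchmark could penalise programs for missing contacts that belong to a different compound.

There is thin but relevant evidence that this oxygen can migrate to a ring carbon, probably under the beam. The likeliest product is the 2-quinolone, whose nitrogen donates a hydrogen bond. Before building anything, clear the site of waters and calculate a difference map. Orient the ring by its shape and substituents, then locate the oxygen. If it may have moved, refine both candidates identically with separate restraints, about 1.30 Å for N–O and 1.24 Å for C=O. Judge by local peaks, oxygen B-factors and bonding partners, since R-free is too insensitive. Deposit the supported species, and if it is the quinolone, keep its contacts out of your N-oxide benchmark.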